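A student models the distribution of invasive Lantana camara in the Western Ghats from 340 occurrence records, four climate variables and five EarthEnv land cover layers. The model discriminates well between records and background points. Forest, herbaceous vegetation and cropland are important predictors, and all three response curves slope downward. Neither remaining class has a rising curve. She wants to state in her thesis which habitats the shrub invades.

A consensus land cover score blends how much of a class is present with how well the source maps agree about it.

**1. Why is "Lantana avoids these habitats and prefers edges" premature?**

Disagreement divides a pixel's score among classes. Records in badly classified places can therefore produce falling curves for contrasting classes, whatever grows there. Good discrimination and high variable importance do not exclude this.

**2. What should she calculate first?**

She should take each pixel's largest class score as its certainty, using every land class, including those outside her five, and excluding open water. She should view this map alongside suitability and compare the values at records with those at background points. The background is her yardstick because there is no accepted threshold.

**3. What can she write if suitable sites have low certainty?**

She can write, "Suitability peaked where land cover was uncertain, possibly because of mosaics, ill-fitting classes or misclassification." An edge association remains possible, but demonstrating it requires field plots or independent, finer imagery.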